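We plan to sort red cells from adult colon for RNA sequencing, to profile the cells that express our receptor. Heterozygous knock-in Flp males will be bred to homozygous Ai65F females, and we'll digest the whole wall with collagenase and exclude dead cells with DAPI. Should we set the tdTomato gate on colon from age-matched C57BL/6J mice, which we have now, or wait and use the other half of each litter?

Your sort assumes that a gene built to be off contributes nothing. Such blocks are often incomplete, and a sensitive detector registers what gets through. Immunologists meet this with K66A, a mutation meant to hide the protein HLA-A2 from T cells, some of which respond anyway.

Your block is the stop cassette. C57BL/6J mice have no tdTomato gene, so they cannot test it. Any cells that glow without Flp would enter your library, and their transcripts would be credited to receptor-expressing cells.

Wait for the littermates, which carry one reporter copy and no driver. Ai65F alone can make real tdTomato in blood vessels of the gut, bladder and trachea, for unknown reasons. Run littermate colon through the same digestion and settings, and image lectin-stained sections from both genotypes. Treat red vessels as probable background, and if both genotypes show them, identify which vascular cells are red and exclude those from the sort. Also collect red-negative cells and test for your transcript, because a cross that reports well elsewhere can miss most expressing cells in a given tissue.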